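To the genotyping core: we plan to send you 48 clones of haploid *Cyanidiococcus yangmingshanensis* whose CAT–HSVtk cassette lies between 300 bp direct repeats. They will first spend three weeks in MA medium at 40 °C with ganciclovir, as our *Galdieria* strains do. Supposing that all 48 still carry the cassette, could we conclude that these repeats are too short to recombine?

No, because that inference assumes that a selection borrowed from another organism still kills in yours. When it doesn't, ordinary cells keep multiplying, and a rare event stays too rare to appear in a small sample.

Here the rare event is excision. Ganciclovir works in *Galdieria*, but for unknown reasons it only slightly inhibits CAT–HSVtk *Cyanidiococcus*. You could send us 48 cassette-bearing clones and then redesign perfectly good repeats.

Please use 5-fluoro-2′-deoxyuridine (5-FdU) instead, at 10 µg/mL in chloramphenicol-free MA. Grow wild type and the marked strain with and without it. By day 7, most treated marker-bearing cells should be dead and wild type alive. Keep the dead-looking flask until recombinants grow out, at about day 21. Then isolate clones, check that they are chloramphenicol-sensitive, and send them for PCR with flanking and cassette-specific primers.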